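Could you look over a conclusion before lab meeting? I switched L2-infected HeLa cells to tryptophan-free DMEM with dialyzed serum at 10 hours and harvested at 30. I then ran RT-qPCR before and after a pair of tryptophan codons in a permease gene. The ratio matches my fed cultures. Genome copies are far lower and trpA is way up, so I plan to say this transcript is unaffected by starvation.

Checking genomes and trpA is customary, but neither validates your negative. Both can respond dramatically to medium that leaves even ytgCR unpolarized. For now, say you detected no polarity with medium withdrawal alone.

Next, add 120 µM indolmycin to that DMEM from 8 to 28 hours, retaining fed and vehicle groups, and confirm with titrated interferon-gamma. Look for a lower ytgD:ytgA than in fed cells before interpreting the permease. Include amplicons within ytgCR as well, because the evidence that these treatments differ is thin and comes from that gene.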